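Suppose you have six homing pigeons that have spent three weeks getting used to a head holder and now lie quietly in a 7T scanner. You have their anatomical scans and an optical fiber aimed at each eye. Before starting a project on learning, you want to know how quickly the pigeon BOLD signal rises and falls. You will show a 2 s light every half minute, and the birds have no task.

Give them a reason to stay awake, because habituated pigeons doze, which should shrink your average. With ethical approval, withhold water overnight, offer about 0.2 ml during every light, and restore access afterward. With the skull rigidly fixed and the jaw free, drinking barely moves the head. Handle reward activity by logging jaw movements and analyzing the entopallium, a primary visual area. You are still measuring light plus water, so purely visual claims need light-only and water-only probes. The benefit rests on practical experience, so watch the eyes to check it.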